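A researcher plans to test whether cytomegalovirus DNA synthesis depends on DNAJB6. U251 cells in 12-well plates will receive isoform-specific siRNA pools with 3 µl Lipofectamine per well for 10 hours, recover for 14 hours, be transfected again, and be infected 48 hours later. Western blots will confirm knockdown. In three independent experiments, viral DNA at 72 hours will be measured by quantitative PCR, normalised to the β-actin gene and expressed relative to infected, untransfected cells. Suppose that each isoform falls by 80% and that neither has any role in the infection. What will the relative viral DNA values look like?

If neither isoform matters, any departure from the reference must come from the treatment itself, because the reference cells receive no lipid or RNA.

Could two transfections leave the cells antiviral? Three microlitres in roughly 1 ml is an ordinary dose for a 12-well plate, and short synthetic siRNAs are generally weak interferon inducers in cultured nonimmune cells. Acute lipid stress mostly fades over roughly a day, whereas infection comes 48 hours after the second transfection and DNA is measured 72 hours after that. A severalfold reduction would need a strong, sustained response. I can't exclude that for a particular sequence, but I wouldn't expect it.

I also need to consider cell number. A well holds roughly 400,000 cells at confluence, and with doubling about daily, all groups should approach that limit during the six-day procedure. If transfection left roughly 10 to 20% fewer cells at infection, each would receive slightly more virus, while β-actin normalisation would correct for the amount of cellular DNA harvested. That is a small effect, comparable to the 23% shift produced by 0.3 of a PCR cycle.

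I expect both knockdowns to give relative viral DNA values near 1, roughly 0.7 to 1.3, with no consistent isoform difference despite the 80% protein loss. I would add a non-targeting pool on the same schedule, because an unexpected change could not be attributed to DNAJB6 using untransfected cells alone, but that does not alter my prediction.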